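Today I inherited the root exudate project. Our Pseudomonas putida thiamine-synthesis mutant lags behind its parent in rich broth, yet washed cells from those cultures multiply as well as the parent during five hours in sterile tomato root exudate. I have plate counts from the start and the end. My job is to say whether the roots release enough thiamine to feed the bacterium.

These counts cannot distinguish thiamine from roots from thiamine stored during preculture. Internal pools survive washing, and even cells struggling in broth may hold enough for several divisions where demand is lower.

I will grow both strains in defined medium with ample thiamine and with a dose that limits yield without reducing viability. Each inoculum then goes into exudate, with and without added thiamine, for more generations. Failure of only the depleted mutant, reversed by thiamine, would point to carryover. If it keeps pace throughout, supply from the roots becomes worth investigating.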